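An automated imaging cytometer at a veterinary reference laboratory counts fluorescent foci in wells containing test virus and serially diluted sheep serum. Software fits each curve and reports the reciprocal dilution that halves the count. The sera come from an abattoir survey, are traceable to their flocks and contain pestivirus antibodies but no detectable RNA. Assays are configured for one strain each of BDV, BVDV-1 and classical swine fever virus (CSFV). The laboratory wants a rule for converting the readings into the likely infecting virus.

A focus fails to form when antibodies block infection, largely by binding the E2 glycoprotein. A titer T therefore reflects both the strength of the animal's response, A, and its fit to the particular test strain, c. Roughly, T = A × c.

Dividing two titers from one serum cancels A and leaves relative fit. That ratio compares strains, and it compares species only if each strain represents its species well.

For CSFV this assumption fails. Antibodies raised by the CSFV-related ovine pestivirus tend to fit genotype 2 well, BDV modestly and genotype 1 poorly. Remove genotype 2 from that ranking and BDV comes first. More precise counting cannot restore the missing strain.

It follows that the initial panel needs both genotypes, for example Alfort/187 plus the genotype 2 strains Diepholz and Catalonia01. It also needs BVDV-1, BVDV-2, two BDV strains including a local one, and ideally the ovine virus. Because ratios require comparable, uncapped values, all curves must be run in parallel and diluted through their endpoints.

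Averaging a good fit with a poor one would hide the signal, so define:

S = the maximum T among a species' strains

R = largest S ÷ second-largest S

By convention, R ≥ 4 identifies the closest panel member, subject to agreement among animals from a flock. BDV is thus probable only after outranking genotype 2. Conversely, genotype 2 at four or more times BDV and BVDV suggests a CSFV-related virus, whatever genotype 1 shows.

Since fit does not establish identity, that finding goes to the veterinary authority for exclusion of CSFV. An E2 blocking ELISA for CSFV can support it without separating the two, and 5′ untranslated region PCR can cross-react. Identification requires sequence from later placentas, fetuses or weak lambs.

The ranking has thin support and may differ for older infections or other related viruses. Measure the rule's specificity on this instrument using sera from confirmed BDV and BVDV infections.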